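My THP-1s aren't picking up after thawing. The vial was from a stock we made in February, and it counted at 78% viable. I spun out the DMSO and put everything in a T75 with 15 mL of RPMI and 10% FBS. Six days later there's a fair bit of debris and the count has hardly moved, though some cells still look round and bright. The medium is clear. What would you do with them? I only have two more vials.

They're most likely too sparse, since THP-1s recover poorly at low density. The bright cells are worth rescuing, so leave your other vials frozen.

1. Count live cells, spin at 150 g for five minutes, and resuspend at about 400,000 per mL in an upright T25 or a small well.
2. Use RPMI with 20% FBS, keeping about a quarter of the old medium. Include 0.05 mM 2-mercaptoethanol.
3. Count every three days and feed by topping up, diluting once they reach 800,000 per mL. The debris will dilute out.

If numbers haven't risen in a week, test for mycoplasma and thaw another vial into about 5 mL with 20% FBS. If that also stalls, suspect the February stock and source replacements. Bank fresh vials as soon as a culture grows well.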